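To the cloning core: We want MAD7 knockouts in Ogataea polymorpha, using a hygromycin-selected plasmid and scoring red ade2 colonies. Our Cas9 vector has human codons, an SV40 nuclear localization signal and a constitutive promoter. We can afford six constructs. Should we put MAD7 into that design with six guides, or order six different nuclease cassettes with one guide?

Reply: Your first option keeps one protein's accessories for its replacement. Such parts can perform very differently with a new partner, and a fault common to every construct can't be exposed by varying something else. Here, six failed guides could persuade you that MAD7 is useless in Ogataea.

In Komagataella phaffii, the SV40 signal that serves Cas9 usually leaves MAD7 nearly inactive. That yeast's Set7 signal works far better, although different human-codon genes then edit anywhere from a fifth to nine-tenths of colonies. The cause is unknown, so for your species this is only a suspicion.

We suggest the six cassettes. Take two exact human-codon sequences validated in K. phaffii and the developer's E. coli-optimized gene, and build each with SV40 and, separately, with Set7. Score 40–70 colonies apiece, sequence several red ones, and keep the best gene and signal together.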